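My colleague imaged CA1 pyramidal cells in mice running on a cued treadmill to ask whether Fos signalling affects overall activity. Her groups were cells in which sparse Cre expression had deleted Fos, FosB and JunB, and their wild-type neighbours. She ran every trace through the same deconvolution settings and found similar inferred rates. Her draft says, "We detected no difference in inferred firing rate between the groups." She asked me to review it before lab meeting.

These data arise when spikes admit calcium, the indicator brightens, and software converts the brightening back into a rate. Using one set of parameters is fair when both groups give about the same fluorescence per spike.

That condition can fail when CA1 cells are sorted by a Fos reporter. In slices, induced cells give smaller transients per spike than non-induced cells, despite similar kinetics and intrinsic electrophysiology. In that design, matching inferred rates would hint at more firing, or different patterning, in the Fos-high group.

Her groups, however, are defined by gene deletion. Removing Fos, FosB and JunB leaves the calcium signal per spike similar to that of wild-type cells, so her shared settings are appropriate and no rescaling is called for.

I advised her to finish as planned. She should average inferred rates for each genotype within each mouse, take the knockout-minus-wild-type difference, and report its mean and confidence interval across mice. The interval will show how large a change remains plausible. Her sentence can stand as written.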